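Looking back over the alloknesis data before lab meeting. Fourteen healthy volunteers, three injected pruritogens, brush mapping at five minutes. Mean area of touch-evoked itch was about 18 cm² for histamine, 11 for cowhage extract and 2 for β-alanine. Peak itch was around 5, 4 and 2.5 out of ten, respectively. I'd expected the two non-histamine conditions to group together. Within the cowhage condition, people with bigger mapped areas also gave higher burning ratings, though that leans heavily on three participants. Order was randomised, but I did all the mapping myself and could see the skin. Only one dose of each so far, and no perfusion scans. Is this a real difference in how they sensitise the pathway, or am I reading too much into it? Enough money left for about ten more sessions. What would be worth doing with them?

The difference may well be real, and injecting the cowhage could explain it. Unlike spicules or β-alanine, injected extract can cause widespread flare and more pain, probably by reaching deeper mechano-insensitive C-fibres, which histamine also activates. That could account for your alloknesis and burning, but the link needs testing.

Area also follows the same order as peak itch, so stimulus strength could explain it, and visible weals could have biased your mapping. The two non-histamine agents needn't group together anyway, as β-alanine acts through MRGPRD and cowhage through a protease.

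I'd spend the money on a blinded comparison at matched itch:

1. First, plot area against itch within each person, using the area under the itch curve if you have it. A gap that persists at similar ratings would be encouraging.
2. Use two sessions to find histamine and cowhage doses giving about 2.5 to 3 out of ten. Lowering those is more dependable than raising β-alanine, whose itch may plateau.
3. Use eight for all three agents in coded syringes, plus itch-matched cowhage spicules, on well-separated sites, letting alloknesis resolve between stimuli. Have a colleague map at five and ten minutes, with the application site covered and red lighting to mask flare.
4. Scan perfusion at baseline, 1.5 and 3.5 minutes, since widespread flare marks recruitment of those fibres.

If cowhage still clearly exceeds β-alanine, you have evidence for a difference beyond intensity. More flare and alloknesis with extract than spicules would implicate the route. If they all converge, dose is the simpler explanation, although eight people can only reveal a large gap.

Keep recording burning, but present that correlation as exploratory, with the three influential participants marked.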